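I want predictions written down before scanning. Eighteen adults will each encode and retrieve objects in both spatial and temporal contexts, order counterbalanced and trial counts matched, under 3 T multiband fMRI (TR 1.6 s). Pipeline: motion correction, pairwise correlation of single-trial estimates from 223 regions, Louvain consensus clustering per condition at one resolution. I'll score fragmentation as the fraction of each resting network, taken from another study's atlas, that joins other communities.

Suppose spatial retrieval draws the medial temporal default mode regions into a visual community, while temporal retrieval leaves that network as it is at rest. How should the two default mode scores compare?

Each score reflects both the reorganization produced by the task and any background disagreement between these data and the atlas. The atlas comes from other people, probably scanned with other parameters, and it describes resting fluctuations, whereas these networks come from single-trial estimates. Some default mode regions will therefore probably fall outside their assigned network even if the task changes nothing.

That mismatch could inflate either score appreciably, but both conditions share the same participants, acquisition, regions and atlas, with matched trial counts and counterbalanced order. To erase the predicted difference, it would have to displace about as many extra regions in temporal retrieval as the task moves in spatial retrieval, or leave the medial temporal regions already outside the default mode community in both. Nothing in the design favors the first, and the supposition that spatial retrieval draws them out of that network sets aside the second. The mismatch mainly limits the interpretation of absolute scores.

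A single Louvain resolution could also split or merge communities somewhat arbitrarily. However, the same setting applies to both conditions, and consensus clustering reduces run-to-run variation. A few borderline regions may change labels, but a group leaving for a visual community while the default mode core stays together is just the kind of change this score detects.

The prediction to record is that default mode fragmentation will be higher in spatial retrieval than in temporal retrieval, by approximately the fraction of the network made up of the medial temporal regions that move. For illustration, if 6 of 40 regions move, the gap should be about 0.15. The temporal score should sit at the background level, probably above zero, so the difference between conditions is the evidence for task-dependent reorganization.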